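Reading hastily, I'd take zero delivery from hydrogel microneedles to mean that the drug can't cross skin. Yet under a liquid reservoir, a loosely weighted array can simply lift out, losing the skin moisture it needs to swell.

Printed gene-delivery spots mislead too. Rinsing around seeding can put constructs on the wrong cell islands, possibly by sweeping vector or cells sideways. In both cases, the interpretation assumes that something stayed where it was put.

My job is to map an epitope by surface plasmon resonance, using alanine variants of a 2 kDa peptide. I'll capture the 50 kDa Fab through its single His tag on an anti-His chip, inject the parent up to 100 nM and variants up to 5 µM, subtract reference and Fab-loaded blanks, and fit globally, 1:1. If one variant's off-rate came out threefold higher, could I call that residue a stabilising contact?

My Fab, like the needles and spots, is assumed to stay put under new liquid. The particular trouble with this capture is that antigen binding can apparently release it, especially at high concentrations, and blanks lack antigen. Losing 1% erases about a quarter of the maximum peptide signal. My more concentrated variants could therefore seem to dissociate faster, giving me a false contact.

I can't skip the injection as one skips a rinse. I'll exclude reference binding and look for dose-dependent sagging or negative tails. If present, I'll drop the global fit, fit association only up to the downturn, and fit dissociation separately with a free offset, negative values allowed. I'll trust the difference only if it survives shifting the windows and omitting the top concentration.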